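Broad, star-shaped glia creep out of cultured pieces of retina alongside the thin axons, especially after a loss of blood supply. Some contain βIII-tubulin, the protein used to stain neurons. Anyone who totals the stained area therefore includes support cells in the estimate of axon growth.

In yeast-infected mouse tongue, briefly blocking the receptor CSF1R removes certain dendritic cells while, for unknown reasons, largely sparing macrophage-like cells. Because those dendritic cells carry the macrophage marker CD64, their loss can be misread as macrophage depletion. Both errors come from trusting a familiar label in an unfamiliar mixture of cells.

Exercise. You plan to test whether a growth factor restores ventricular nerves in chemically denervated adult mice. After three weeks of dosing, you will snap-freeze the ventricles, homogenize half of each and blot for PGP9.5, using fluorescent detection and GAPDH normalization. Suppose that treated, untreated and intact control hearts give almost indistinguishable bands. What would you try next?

Solution. The assay adds up everything bearing one label. When an unintended population contributes heavily to such a sum, even large changes in the intended one barely move it. Cardiomyocytes here match the retinal glia and the dendritic cells, and their signal could conceal both nerve loss and recovery. A useful treatment might be abandoned. Unlike cells in an image or a cytometer, though, homogenized cells can no longer be told apart with a second stain.

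Cardiomyocytes make most of the PGP9.5, or UCHL1, in even healthy mouse myocardium, so no change of antibody or loading control will make this blot measure innervation. Cryosection and post-fix a piece of the remaining tissue to check fiber preservation. Then co-stain PGP9.5, cardiac troponin T and tyrosine hydroxylase, and measure fiber area outside myocytes per myocardial area. If only lysate is usable, blot tyrosine hydroxylase against total protein and report it as sympathetic marker abundance.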